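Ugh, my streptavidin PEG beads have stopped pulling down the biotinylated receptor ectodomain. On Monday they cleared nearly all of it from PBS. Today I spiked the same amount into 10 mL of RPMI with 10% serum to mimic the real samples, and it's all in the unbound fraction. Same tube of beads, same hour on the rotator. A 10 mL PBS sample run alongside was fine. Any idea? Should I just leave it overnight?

My bet is free biotin in the RPMI. It contains 0.2 mg/L, about 0.8 µM, so your 10 mL carries roughly 8 nmol, enough to saturate a typical dose of beads. Leaving it overnight won't help, because biotin reaches the sites first and essentially stays there.

For the next attempt, use fresh beads and biotin-free RPMI, or standard DMEM, which has no biotin (DMEM/F12 does). Serum contributes a little too, so use dialysed serum if bead capacity is tight.

If the real samples have to be in RPMI, remove the biotin before adding beads. Use a centrifugal filter with a cutoff well below the ectodomain's mass, usually 10 kDa, concentrate to about 1 mL and top up to 10 mL with PBS. Three rounds give roughly a thousandfold reduction. For many samples, overnight dialysis in the cold against two or three changes of PBS is less work. Keep an aliquot from before and after to check recovery.

The less likely cause is serum, either fouling the beads or releasing the label through biotinidase activity. To tell these apart, run your usual pulldown in PBS, RPMI alone, and PBS with 10% serum. Failure in RPMI alone points to biotin. If the serum tube fails, try dialysed serum, more beads and 0.05% Tween 20, and keep the samples cold.

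Should cleanup lose too much protein, capture with an antibody against the ectodomain or its tag. And if the ectodomain is bait for something in the samples, simply load it onto the beads in PBS first, since free biotin will displace very little in an hour.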